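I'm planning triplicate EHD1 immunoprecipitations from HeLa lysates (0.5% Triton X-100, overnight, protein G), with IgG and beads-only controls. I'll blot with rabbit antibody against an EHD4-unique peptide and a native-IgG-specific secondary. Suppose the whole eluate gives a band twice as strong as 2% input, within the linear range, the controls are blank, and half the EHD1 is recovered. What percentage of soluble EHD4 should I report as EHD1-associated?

I start with the arithmetic. Twice a 2% input means that the eluate contains 4% of the soluble EHD4. Only half the EHD1 was recovered, so if that half is representative, the associated fraction is 4% divided by 0.5, or 8%.

What differs between the eluate and input lanes? The eluate contains a lot of antibody, whose heavy chain runs not far below EHD4. However, the native-IgG-specific secondary should largely ignore it, and the blank IgG control supports that. The input contains more total protein, which could affect transfer, but a modest load within the linear range is unlikely to distort the ratio greatly.

Next I consider whether the precipitating antibody could capture EHD4 directly, since the two proteins are close relatives. The unique peptide establishes what the blot detects, but neither it nor the blank controls establishes what the beads capture. Even a few percent direct capture would matter. Nothing here indicates cross-reactivity, and EHD1 and EHD4 do form hetero-oligomers, so association is the likelier reading. If the antibody has not been validated against EHD4, I would check that the band disappears in a precipitation from EHD1-depleted cells.

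Finally, does dividing by EHD1 recovery cancel the losses? It corrects for uncaptured bait, provided free and complexed EHD1 are captured similarly. It does not correct for EHD4 lost during washing, or for subunits exchanging overnight. These could shift the value appreciably from that in living cells, but they mainly limit what I call the measurement, and give me no basis for another correction factor.

I would report that about 8% of soluble EHD4 is EHD1-associated under these lysis and wash conditions, stating that 4% was directly co-precipitated and corrected for 50% EHD1 recovery. I would calculate this separately for each replicate and give the mean and spread.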